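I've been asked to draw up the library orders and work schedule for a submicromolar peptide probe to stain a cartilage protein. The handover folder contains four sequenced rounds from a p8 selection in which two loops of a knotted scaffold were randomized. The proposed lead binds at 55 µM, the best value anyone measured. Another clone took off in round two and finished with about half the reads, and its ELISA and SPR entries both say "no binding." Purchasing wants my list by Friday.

Repeated selection with multivalent phage can reveal binding too faint for ELISA or SPR. Those two negatives could therefore both reflect detection limits, and 55 µM tells me little about how far the proposed lead can improve. If I order everything around that lead, I may exclude the parent that could deliver the probe.

I'll budget for both and mark the abundant clone provisional. Nobody can give me good odds on it, so I need an early checkpoint.

The first order will cover lead peptide for competition against titrated candidate phage, plus individual NNK substitutions at every non-cysteine position. Inhibition would suggest a shared site, though its absence wouldn't exclude binding elsewhere. I'll pan the pooled variants twice, with and without target, and cancel this branch if recovery and residue preferences match.

The next order will fully randomize each previously untouched loop separately, leaving the selected loops intact. These libraries must stay on p8, or I could lose weak binders before they improve.

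Only then will I schedule about ten transfers to p3. Further libraries depend on signals above twice background, and dye labeling waits until SPR confirms several folded descendants.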